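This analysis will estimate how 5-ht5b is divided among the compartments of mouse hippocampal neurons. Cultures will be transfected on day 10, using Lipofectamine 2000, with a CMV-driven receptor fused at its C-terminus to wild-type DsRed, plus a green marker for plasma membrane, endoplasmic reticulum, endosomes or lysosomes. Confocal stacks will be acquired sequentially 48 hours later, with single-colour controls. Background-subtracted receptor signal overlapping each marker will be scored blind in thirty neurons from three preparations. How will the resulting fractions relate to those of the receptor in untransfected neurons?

Let's follow one receptor from its birth in the endoplasmic reticulum. With CMV driving expression, it has far more neighbours than usual and may saturate the folding and sorting machinery. That could shift our fractions, and we could gauge it by comparing dim and bright cells. But even in a dim cell, our receptor has a bigger problem on its tail.

Wild-type DsRed is an obligate tetramer that also tends to aggregate. As the tag folds in the cytosol, it joins tags on nearby receptors. Our receptor is now tied to three others, with its C-terminal sorting region crowded, and any receptor-receptor contacts can link these bundles into larger clusters. Over the next few hours, it is liable to be retained, collect in puncta or be sent for degradation. Since tetramers are DsRed's normal state, we should expect this to affect essentially all the red molecules we count.

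When do we first see it? DsRed takes roughly a day to turn red, so at 48 hours we miss much of the newly made receptor and favour the oldest. If ours reaches a lysosome, its tag tolerates acid and proteases and can keep glowing after the receptor is gone. DsRed also forms a green-emitting species, which can mimic marker overlap despite sequential acquisition. Our single-colour controls will reveal that, and it may be small beside a bright marker, but they cannot undo altered trafficking.

So our fractions will describe an aged, clustered fusion and will not reliably estimate the native distribution. We should expect excess intracellular aggregate and lysosomal signal, with any surface share probably understated. Native 5-ht5b may itself be largely intracellular, so plausible puncta would not reassure us. Let's switch to a fast-maturing monomer such as mScarlet-I or a small epitope tag, express it weakly, and check against endogenous receptor using a validated antibody or knock-in tag.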